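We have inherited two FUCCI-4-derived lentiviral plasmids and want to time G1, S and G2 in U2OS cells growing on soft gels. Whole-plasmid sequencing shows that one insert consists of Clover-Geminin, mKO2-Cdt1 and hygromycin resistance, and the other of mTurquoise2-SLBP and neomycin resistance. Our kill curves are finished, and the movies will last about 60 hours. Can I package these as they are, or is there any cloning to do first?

You can package them as they are. Extra cloning is worthwhile when the SLBP vector carries H1-Maroon1, because limited evidence suggests that stable expression of that histone fusion impairs U2OS proliferation. Your sequencing shows that neither insert contains it, and the three reporters you have are enough to distinguish G1, S and G2. Make each virus separately, transduce with both, and select with G418 and hygromycin at the doses from your kill curves. Then carry on with the usual sort for cycling cells, growth check and pilot movie.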